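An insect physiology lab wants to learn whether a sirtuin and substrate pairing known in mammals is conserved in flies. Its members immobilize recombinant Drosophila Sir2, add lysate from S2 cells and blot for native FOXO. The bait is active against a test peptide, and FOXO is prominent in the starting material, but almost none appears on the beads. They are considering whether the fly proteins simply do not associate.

The usual response is to load more lysate, but that supplies more FOXO in the same, possibly unsuitable, state. Consider how that state arises.

Suppose cells acylate FOXO with rate constant p and deacylate it with rate constant q. At steady state, the modified fraction is p/(p + q). When q greatly exceeds p, nearly all FOXO is product, which Sir2 may grip weakly. An antibody against total FOXO detects it regardless.

Lowering q increases the modified fraction only while acylation continues. In cold, dilute lysate, acylation has largely stopped. Inhibition must therefore begin in the living culture, with time for modified protein to accumulate.

Split the S2 cells, and expose one portion to 10 mM nicotinamide for 24 hours and the other to vehicle. Offer both lysates to Sir2 beads and tag-only beads at 4°C, leaving out NAD⁺. Calculate bound FOXO over input separately for each culture.

These starting conditions rest on limited mammalian evidence, so adjust them against FOXO acylation, abundance and cell health. Greater recovery would favor conservation, although showing that Sir2 removes the modification takes an enzyme assay.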